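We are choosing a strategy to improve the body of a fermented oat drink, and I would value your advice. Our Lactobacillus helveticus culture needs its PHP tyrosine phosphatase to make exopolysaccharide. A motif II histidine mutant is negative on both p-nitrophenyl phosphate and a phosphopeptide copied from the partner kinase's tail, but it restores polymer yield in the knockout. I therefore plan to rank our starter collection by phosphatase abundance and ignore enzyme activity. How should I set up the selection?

Ranking by abundance now could favor strains with plenty of a poor enzyme, because you have not shown that catalysis is dispensable. A PHP histidine mutant can be negative on small substrates and still strip phosphate from the kinase. Even a peptide from the kinase's own tail lacks the folded protein's other contacts. Support for this behavior is limited and does not establish what happens in cells, so settle it in your culture first.

1. Build a few more active-site variants. Give priority to changing the motif III catalytic arginine to alanine, although that variant also needs checking.

2. Assay every variant on the phosphorylated kinase. Your selection strategy rests on this step. Express the kinase's catalytic domain in Escherichia coli and confirm that it comes out autophosphorylated. Combine 5 µg with 5 µg of phosphatase in 50 µl containing 1 mM manganese chloride at pH 8, and leave it for two hours at 37°C. Tune metal and pH using wild type, since neutral buffer may nearly silence it.

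3. Run wild-type, enzyme-free, and EDTA reactions alongside, and probe for phosphotyrosine and total kinase. Divide each phosphotyrosine-to-kinase ratio by the enzyme-free ratio. Accept a variant as inactive only when the result remains close to one after prolonged incubation. A cleared band does not prove normal speed, so reduce time and enzyme to compare rates.

4. Return wild type and an accepted variant to the knockout separately. Verify folding and protein levels, then measure cellular kinase phosphorylation and polymer yield in your oat base.

5. Choose the screen accordingly. If the inactive variant cannot restore yield, catalysis is probably needed, and your ranking should take activity on the kinase into account. If yield recovers with the kinase still hyperphosphorylated, abundance becomes a reasonable candidate marker. In either case, confirm that the marker tracks drink viscosity before discarding strains.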